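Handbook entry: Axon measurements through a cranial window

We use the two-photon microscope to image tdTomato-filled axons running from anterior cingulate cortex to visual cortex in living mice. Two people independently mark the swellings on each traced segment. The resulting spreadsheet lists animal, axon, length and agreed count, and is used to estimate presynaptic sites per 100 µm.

The label here is cytosolic, so a bright spot indicates extra cytoplasm. Both scorers can accept the same non-synaptic swelling and overlook the same shaft synapse.

1. Record count divided by length as raw varicosity density, because that is what was observed. A size cutoff cannot be trusted to isolate synapses.
2. Image nearby vessels in the final session, because their branch points let you relocate the axons in volume electron microscopy (EM).
3. In EM, find p, the synaptic share of the marked swellings. This matters because a third or so can lack synapses.
4. Search the shafts too, and find s, the share of all presynaptic sites marked in vivo. Inspecting swellings alone cannot reveal omissions.
5. Multiply raw density by p/s. Include uncertainty in both, and resample animals, since individuals vary.
6. Without EM, publish raw density alongside a sensitivity range with declared p and s values, because the errors need not cancel.

Verify any borrowed fraction locally. Labs disagree, possibly through pathway or technique, and fixed-tissue values may not suit live imaging.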